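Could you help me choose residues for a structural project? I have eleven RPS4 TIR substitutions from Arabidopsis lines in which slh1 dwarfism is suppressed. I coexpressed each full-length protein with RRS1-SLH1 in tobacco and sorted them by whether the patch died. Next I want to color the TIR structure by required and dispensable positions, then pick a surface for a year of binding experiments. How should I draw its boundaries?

Before coloring anything, retest all eleven substitutions in the TIR fragment expressed by itself. Your dispensable group may contain real signaling mutants, because the overexpressed pair can kill tissue despite a damaged TIR domain. Excess protein may compensate, or the complex may signal differently from the fragment. Either way, you could leave important residues off your map.

1. Make each change in RPS4 residues 1–250 fused to C-terminal GFP. Infiltrate Nicotiana tabacum with no partner or effector. Give every leaf a wild-type fragment patch and a GFP patch, and read them about three days later.

2. Repeat your full-length test with RRS1-SLH1, excluding wild-type RRS1 because it dampens autoactivity. Run RRS1 plus AvrRps4 separately. Extra triggers cannot replace the fragment, as they can miss the same defects.

3. Collect tissue from both formats before it collapses and immunoblot it. A poorly accumulating variant tells you little about a signaling surface.

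4. Mark a substitution as impaired if protein levels are normal and death is reproducibly reduced in either format. Only those active in both are possible passengers.

5. Cross lines carrying possible passengers or conflicting results to an rrs1 knockout and an rrs1 rps4 double knockout. Because slh1 is recessive, a causal RPS4 mutation gives stunted progeny with active defenses in the first cross and healthy progeny in the second.

6. Now color the structure, distinguishing failure in both formats, failure in one, poor accumulation and retained activity. Draw your candidate surface around exposed residues from the first two classes, with most confidence in the first.

The pair might hide something like a third of damaging changes, although that estimate rests on very little evidence. The fragment may also react to changes that plants tolerate. Include a known neutral variant if you have one, and wait for the crosses before committing to a boundary that depends on disputed residues.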